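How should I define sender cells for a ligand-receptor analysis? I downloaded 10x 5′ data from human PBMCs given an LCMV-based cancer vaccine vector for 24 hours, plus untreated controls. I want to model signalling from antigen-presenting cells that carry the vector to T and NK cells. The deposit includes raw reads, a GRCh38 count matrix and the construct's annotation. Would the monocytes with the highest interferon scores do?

Define senders by vector RNA, which is probably already in those reads. Interferon scores also rise in bystanders, so they would mix your groups.

People often overlook this option because LCMV transcripts have no poly(A) tail. Nevertheless, the stock oligo-dT primer in the 5′ kit captures them readily. Around a third of monocytes is a reasonable expectation after a day at a multiplicity of one.

Extend GRCh38 with the construct's NP, GP, L, Z and transgene coding sequences, annotate them as genes, and recount every sample. Label cells with any vector gene as positive. Controls should be blank, and most signal should sit in monocytes and dendritic cells. If treated samples show appreciable counts in empty droplets or lymphocytes, use a stricter cutoff.

Now run your signalling analysis with positive, exposed negative and untreated senders, keeping donors and cell types separate. Check group sizes, as dendritic subsets may be tiny. Describe senders as "vector RNA-positive", because sensitivity is unknown and detection does not establish productive infection.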